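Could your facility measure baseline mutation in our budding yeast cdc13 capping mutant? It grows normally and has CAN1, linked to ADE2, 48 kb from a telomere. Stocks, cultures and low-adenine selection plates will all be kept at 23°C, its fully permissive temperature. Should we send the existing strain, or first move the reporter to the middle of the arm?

Arm loss won't be confused with mutation, because your ADE2 marker makes those colonies red. We did pause over the normal growth, since a culture-wide measure can hide a badly affected subpopulation. At semi-permissive temperature, such a mutant can look healthy while some cells carry hypermutable single-stranded DNA more than 70 kb inward. Rates then rise about fourfold near your site, with the effect gone by about 90 kb.

That requires the cap to fail in some cells, though, and yours will spend the entire experiment under fully permissive conditions. Moving the reporter would gain you nothing. Send the existing strain, and we'll grow our usual twelve cultures at 23°C, count white resistant colonies, and report the median rate with its 95% confidence interval.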